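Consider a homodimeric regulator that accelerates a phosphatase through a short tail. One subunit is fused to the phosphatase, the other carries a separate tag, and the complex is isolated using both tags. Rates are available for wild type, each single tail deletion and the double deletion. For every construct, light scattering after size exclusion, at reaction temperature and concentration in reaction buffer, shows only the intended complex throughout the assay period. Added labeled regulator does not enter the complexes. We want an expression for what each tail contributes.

A measured rate sums contributions from every species present. Had a deletion freed the unfused subunit, wild-type homodimers could add a term for activation in trans. Here every complex keeps its mass and its subunits, so that term vanishes.

Each rate is therefore k = b + fΔ, where b is the double-deletion rate and Δ is the wild-type rate minus b. Rearranging gives the retained fraction, f = (k − b)/Δ. Calculate it for both single deletions. A value near one shows that the missing tail is dispensable for this reaction, and a value near zero shows that it is required.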